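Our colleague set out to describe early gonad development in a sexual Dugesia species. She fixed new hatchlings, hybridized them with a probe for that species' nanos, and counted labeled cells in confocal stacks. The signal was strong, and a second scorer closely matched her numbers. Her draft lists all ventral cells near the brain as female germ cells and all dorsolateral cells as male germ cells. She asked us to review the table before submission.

The female column needs another marker behind it. Agreement between scorers shows that the cells are countable, but leaves their identity open. In sexual Schmidtea mediterranea hatchlings, around 60% of anteroventral nanos cells have no piwi-1 and are probably somatic. That makes female totals about two and a half times too high, while male totals hold. Whether this Dugesia behaves similarly is uncertain, so she should check directly and should not borrow the Schmidtea correction.

We recommend labeling age-matched animals for their own nanos and piwi-1 transcripts in separate channels, with DAPI. She should first confirm that neoblasts stain clearly at the scoring depth, since weak detection would wrongly exclude cells. She can then score each region, omitting the eyes and accepting a cell only when both signals surround one nucleus in a single section. Projections can superimpose neighboring neoblasts.

The revised table should give double positives per animal, with nanos-only cells in their own column. We would not use klf4l for confirmation, because even in Schmidtea it marks just over half of female hatchling germ cells.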